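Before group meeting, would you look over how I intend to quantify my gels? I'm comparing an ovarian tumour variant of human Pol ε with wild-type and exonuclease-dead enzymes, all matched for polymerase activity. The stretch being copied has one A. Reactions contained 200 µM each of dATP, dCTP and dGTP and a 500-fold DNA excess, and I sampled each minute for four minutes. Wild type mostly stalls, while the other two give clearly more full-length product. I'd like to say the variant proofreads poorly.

Your reading is reasonable. The misleading case is a template C with no dGTP, where normal Pol ε tends to insert A and carry on as though it had no exonuclease. You are testing an A, and your controls separate, so go ahead with the ordinary quantification.

Draw boxes around the stalled and full-length products in each lane and subtract the local background. Express full-length signal as a percentage of those two signals combined, leaving the unextended primer out. Plot that percentage against time. Provided it stays level while products accumulate and plenty of primer is left, take the mean of the four points. If it climbs, enzyme may be revisiting stalled DNA, and you should shorten the reaction or dilute the protein.

Show the three means together. Labs do not all get the same behaviour from this assay, so check that the gap between your controls holds in a repeat. You can then say that the variant shows increased bypass consistent with a proofreading defect. Its mutation rate in cells would need a separate measurement.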